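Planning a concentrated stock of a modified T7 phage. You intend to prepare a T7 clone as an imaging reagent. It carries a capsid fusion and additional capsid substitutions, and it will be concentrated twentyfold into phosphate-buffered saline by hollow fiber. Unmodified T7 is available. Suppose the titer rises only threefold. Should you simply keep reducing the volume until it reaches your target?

Count total infectious phage before concentrating further. Recovery equals final titer times final volume, divided by initial titer times initial volume. A threefold rise in one twentieth of the volume is only 15% recovery.

This process costs T4 mutants lacking the head proteins gp24 and Hoc more infectivity than other tested T4 variants. Your T7 need not share that sensitivity, but if it does, more processing could waste more stock.

Test small amounts of modified and unmodified T7 side by side. Compare untouched lysate, lysate diluted at least 100-fold in the buffer, the intended hollow-fiber run and a size-exclusion run, with matching times and temperatures. Do replicate, same-day plaque counts on inputs, outputs, filtrate and cartridge rinse.

- If untouched lysate declines, cool or shorten the handling.
- If buffer alone lowers recovery, test another formulation.
- If much phage reaches the filtrate, replace or tighten the membrane.
- If much appears in the rinse, add a flush.
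- If only the cartridge shows further loss, try gentler flow.
- If both devices lose phage but buffer doesn't, check for clumping or sticking.

Stay with the cartridge if it recovers well repeatedly. Accept the column's dilution only when it returns more phage.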